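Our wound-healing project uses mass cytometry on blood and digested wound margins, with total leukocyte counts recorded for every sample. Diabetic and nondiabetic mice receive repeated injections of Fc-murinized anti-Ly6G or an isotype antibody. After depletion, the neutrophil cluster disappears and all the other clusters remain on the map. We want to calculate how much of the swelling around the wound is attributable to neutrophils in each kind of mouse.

Start with what a cluster measures. Its share is p = n/L, where n is its cell count and L is the leukocyte total. Removing a fraction f of leukocytes while monocytes multiply by r changes their share to

p′ = rp/[1 − f + (r − 1)p].

Even at r = 1, the share grows by 1/(1 − f). Neither a surviving cluster nor a larger share therefore tells you whether monocytes increased. Recover n = pL and calculate r = n(depleted)/n(control).

Now approximate the change in swelling as

ΔS = −a(neutrophils lost) + b(r − 1)M,

where M is the control monocyte count, and a and b are unknown effects per cell. Murinized anti-Ly6G can push r above one despite complete depletion. The second term could then cancel the first or create a difference itself. Isolating the first requires a regimen with r near one, which leads to this procedure.

1. Keep wounded, isotype-matched controls for each antibody and each kind of mouse.
2. Collect blood at baseline, a day after every dose and before redosing, plus a fixed area of wound margin at termination.
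3. Cluster live CD45+ CD11b+ cells without the masked Ly6G channel. Neutrophils are Ly6C-intermediate, lack Siglec-F and, in blood, lack CD115. Monocytes express CD115 in blood and high Ly6C in skin.
4. Estimate absolute count ratios and confidence intervals. Require lasting neutrophil loss and r narrowly bounded near one in both compartments, relative to control variation.
5. If monocytes increase, rerun with rat 1A8 and revalidate, since it depletes less well and may also disturb them. Genetic neutropenia, equally checked, is the fallback.

Concordant effects implicate neutrophils, and concordant nulls with substantial tissue depletion argue against them. A rat-only effect suggests compensation. A murinized-only effect could come from either term.

Evidence for the rise is sparse, and b could be zero, so measure r in your own animals.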